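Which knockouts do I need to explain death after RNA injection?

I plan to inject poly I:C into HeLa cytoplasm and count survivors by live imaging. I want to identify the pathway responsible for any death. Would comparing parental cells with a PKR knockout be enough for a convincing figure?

That comparison will show protection, but it will hide the second pathway. Full, rapid killing in this system also requires TRIF, the adaptor used by endosomal TLR3, even though the needle delivers to the cytoplasm.

Inject 1 µg/µl poly I:C into parental, PKR knockout, TRIF knockout and double knockout cells, and plot survival over 12 hours. Most parental cells die within about six hours. Losing PKR prevents efficient killing, losing TRIF gives partial protection, and losing both gives complete protection.

Then rebuild the effect from its parts. In PKR knockout cells carrying a gyrase B–PKR fusion, switch on the kinase with 10 nM coumermycin A1, stimulate TRIF with 5 µg/ml poly I:C in the medium, or do both. Expect to lose about half, few and nearly all of the cells, respectively. PKR makes the TRIF signal deadly, at least partly by lowering the caspase 8 inhibitor cFLIP, which is why testing external RNA alone is misleading.

Build your figure around the four genotypes and the combined stimulation.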